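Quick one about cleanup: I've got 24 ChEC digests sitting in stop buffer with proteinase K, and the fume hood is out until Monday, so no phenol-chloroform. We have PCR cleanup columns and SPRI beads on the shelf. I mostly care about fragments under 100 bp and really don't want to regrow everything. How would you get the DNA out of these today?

I'd use the SPRI beads with added isopropanol, since standard bead and column protocols lose much of the DNA below 100 bp.

1. Finish the proteinase K digestion, about 30 minutes at 55 °C, then pellet the debris and keep the supernatant.
2. Per 100 µl, add 200 µl of beads and 200 µl of isopropanol. Mix and leave for ten minutes at room temperature.
3. Leave on the magnet until fully clear, and save the supernatant.
4. Wash twice with fresh 80% ethanol, dry briefly, and elute in 30 µl of 10 mM Tris, pH 8.
5. Unless already done, treat with about 10 µg of RNase A for 20 minutes at 37 °C, then repeat the cleanup.

Before doing all 24, try some low molecular weight ladder in your stop buffer and run it beside the input to confirm that the small bands survive. This method also recovers large DNA, so keep your usual size selection, remembering that the small fragments stay in the supernatant at low bead ratios.

If recovery is poor, precipitate the digests with glycogen, 0.3 M sodium acetate and three volumes of ethanol, then bead-clean the redissolved pellets. They will also keep at −20 °C until Monday, so there's no need to regrow anything.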